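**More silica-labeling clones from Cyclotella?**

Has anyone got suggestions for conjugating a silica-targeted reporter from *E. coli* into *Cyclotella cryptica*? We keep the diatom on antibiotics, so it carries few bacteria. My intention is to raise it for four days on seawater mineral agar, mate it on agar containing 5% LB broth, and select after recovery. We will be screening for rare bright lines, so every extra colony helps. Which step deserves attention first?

**Best answer:** Look at the plates used before mating. In antibiotic-maintained *Phaeodactylum tricornutum* CCMP 632, four days on agar with 5% LB more than doubles the cell harvest, and also more than doubles the colonies per cell after conjugation. If *Cyclotella* responds similarly, your mineral plates would forfeit most of your potential clones.

LB can feed contaminants too, so compare before switching. Grow three plates with it and three without for four days. Count the diatoms and look for bacteria under the microscope. Equalize diatom densities, then mate all six samples on LB-containing agar with one donor batch. Include a no-donor control, which should stay blank on selection.

**Follow-up:** How much should I count on this, and what if it flops?

**Reply:** Don't budget for any gain yet, since it isn't established in your species. If bacteria take over or colonies drop, return to mineral agar, or clean the culture and repeat. A tie means either medium will do. Otherwise, if you get more cells or colonies, adopt the LB plates.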